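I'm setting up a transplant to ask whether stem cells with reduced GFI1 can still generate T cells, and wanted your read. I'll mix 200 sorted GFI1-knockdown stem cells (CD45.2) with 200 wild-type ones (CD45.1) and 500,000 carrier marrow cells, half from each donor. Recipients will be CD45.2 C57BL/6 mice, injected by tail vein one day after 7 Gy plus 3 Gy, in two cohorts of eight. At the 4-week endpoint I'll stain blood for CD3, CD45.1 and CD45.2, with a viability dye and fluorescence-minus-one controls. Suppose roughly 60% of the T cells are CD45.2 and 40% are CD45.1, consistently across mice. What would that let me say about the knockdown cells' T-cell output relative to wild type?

At first glance, 60:40 from equal inputs looks like normal or slightly better output from the knockdown cells. But your recipients are also CD45.2, so any surviving host T cell gets counted as knockdown. Would there be enough of those to matter?

A total of 10 Gy removes most host blood production, but some mature T cells survive and then expand in the depleted animal. Radioresistant host thymocyte precursors also produce an early wave of new T cells. Meanwhile, transplanted stem cells have to engraft, send progenitors to the thymus and complete development there, so at four weeks their T cells are only starting to reach the blood. Host cells can easily make up half or more of blood T cells at that point. That is enough to account for your entire 60%, and it inflates precisely the population you care about. Consistency across mice wouldn't help, because they all share the bias, and fluorescence-minus-one controls can't separate cells carrying the same marker.

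The carrier adds to the difficulty. It brings progenitors and mature T cells from both donors, so even the true donor T cells needn't have come from your sorted stem cells.

I'd switch to CD45.1/CD45.2 heterozygous recipients and use carrier marrow from that same strain. Host and carrier cells would then be double positive, leaving each single-positive population to represent one set of sorted stem cells. I'd also follow the mice to about 16 weeks and stain for myeloid and B cells, so you can distinguish a T-cell defect from generally poor engraftment.

As designed, the 60:40 result would tell you neither the relative output of the knockdown cells nor whether they make T cells at all. You could get the same numbers if they made none, so change the recipients and carrier before you transplant.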